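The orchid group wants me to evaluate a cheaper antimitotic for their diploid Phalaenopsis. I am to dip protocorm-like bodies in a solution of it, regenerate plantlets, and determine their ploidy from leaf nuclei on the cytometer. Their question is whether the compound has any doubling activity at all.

First I must randomly reserve part of the same stock for an identical dip containing solvent but no compound. Phalaenopsis produces spontaneous polyploids during regeneration, so finding a handful would not by itself demonstrate activity.

Each group gets several flasks, with enough spare material for some 60 surviving controls. I will read one plantlet per original piece and work out the between-group difference and its confidence interval, once for tetraploids and once for mixoploids. A clear lead over the controls earns the verdict "active". Anything less goes back to the group as "not demonstrated".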